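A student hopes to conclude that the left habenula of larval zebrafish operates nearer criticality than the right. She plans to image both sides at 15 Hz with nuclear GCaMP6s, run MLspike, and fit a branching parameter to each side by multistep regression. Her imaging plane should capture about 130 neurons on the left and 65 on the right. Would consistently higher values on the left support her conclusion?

Question 1. Would higher values be enough?

They would not. Habenular estimates fall with fewer neurons, which puts the right side at a disadvantage.

Question 2. What should she check?

She should repeatedly refit random subsets of several sizes from each side and plot the mean against count. Flat curves across her counts justify keeping every neuron.

Question 3. What if the curves keep rising?

Her values are then possible lower bounds. Though bias may remain, she should first try comparing sides at 60 neurons each, and at other equal counts, and report this beside the full result.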